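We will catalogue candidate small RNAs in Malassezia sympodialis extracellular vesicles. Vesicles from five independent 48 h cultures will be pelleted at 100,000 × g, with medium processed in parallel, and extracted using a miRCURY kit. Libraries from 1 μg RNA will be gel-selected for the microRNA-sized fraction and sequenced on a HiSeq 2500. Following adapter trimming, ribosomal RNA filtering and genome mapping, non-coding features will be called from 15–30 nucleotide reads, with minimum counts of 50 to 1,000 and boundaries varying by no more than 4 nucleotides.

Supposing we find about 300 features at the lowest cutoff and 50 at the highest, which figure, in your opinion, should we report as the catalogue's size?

The two figures describe nested sets. Raising the minimum count twentyfold removes less abundant features, so a fall from 300 to 50 is expected and does not imply that the other 250 are false.

Could the lower cutoff be admitting chance pile-ups? That would require scattered reads or amplification accidents to produce at least 50 reads with nearly identical ends, at many loci. Random background tends to give ragged boundaries, which the 4-nucleotide rule rejects, and 1 μg of input makes jackpots from single molecules unlikely to dominate. Ribosomal filtering removes a major source of fragments, and the processed medium identifies broth-derived sequences. Ligation bias will affect relative counts, but it acts on RNA that is present. Chance is therefore unlikely to account for much of this list, and the term "candidate" makes no claim about function.

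I would report about 300 candidate small RNA features at a minimum of 50 reads, of which about 50 form a high-abundance subset at 1,000 reads, and tabulate their counts in each of the five cultures.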